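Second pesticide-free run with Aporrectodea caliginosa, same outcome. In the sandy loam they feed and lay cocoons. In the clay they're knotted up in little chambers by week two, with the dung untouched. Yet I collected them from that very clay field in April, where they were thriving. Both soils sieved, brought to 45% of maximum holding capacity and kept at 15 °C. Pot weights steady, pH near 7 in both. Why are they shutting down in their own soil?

The clay is almost certainly too dry for them. Knotting up in chambers is aestivation, this species' normal response to drought. Worms respond to how tightly water is held, and at 45% of maximum capacity a sandy loam can have enough available while a clay can be approaching wilting point. The usual 40 to 60% suits artificial soil, but natural soils often need 65 to 80%. Steady pot weights only show that it has stayed equally dry throughout. In April that field was probably near field capacity.

Set moisture by suction instead, aiming for about −4 kPa (pF 1.6) in both soils, since cocoon production tends to fall once soil is much drier than −10 kPa. If you can borrow a tension table or pressure plate, find the corresponding water content and maintain it by weight. Otherwise, start the clay near 75% of capacity and the loam near 70%, and adjust with a tensiometer if you can. The clay should feel moist and mould easily without glistening. Add water gradually by spraying each pot, leave it several days to soak into the aggregates, and avoid stirring it wet, which makes an airless paste.

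That target is a starting point for this species, so before another full run, try a few pots each at 45, 60, 70 and 80% of capacity, with fresh, active worms and moistened dung. Surface casts, disappearing dung and weight gain should identify the right level within two weeks. You can also wet up an existing pot. If the worms uncurl and feed over the next week or so, you have your answer, though I wouldn't reuse them in the test.

If they stay dormant in wetter clay, the next suspect is the structure lost through sieving, since fine clay can pack into a dense mass. Use field-moist soil crumbled to about 5 to 10 mm, fill the pots loosely, and mix some finely ground dung into the top few centimetres, as this species feeds within the soil. Intact cores from the field are the fallback. Season and stock are unlikely causes, given that the same worms breed in the loam.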